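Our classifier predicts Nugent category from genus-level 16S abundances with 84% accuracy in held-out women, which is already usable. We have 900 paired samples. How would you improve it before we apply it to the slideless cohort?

I would first split Lactobacillus into species, especially L. iners versus L. crispatus. Genus calls hide that distinction, and L. iners is much more common in intermediate and transitional communities. You can usually recover it from existing reads with a vaginal classifier such as speciateIT.

Next, inspect the confusion matrix. If most errors involve scores of 4–6, you may be near the ceiling, since microscopists also disagree there. A blinded second read of about 100 slides would show how much room remains. Check errors by community subtype too, since the rare samples dominated by Enterococcus or Staphylococcus tend to score 0–3 despite little Lactobacillus, and a model with few examples may place them too high.

Then compare an ordinal elastic net on centred log-ratio abundances with a random forest, using the full 0–10 score if available. Add pH only if both cohorts have it. Use nested cross-validation grouped by woman, with all feature selection inside the folds, and report recall for each category. Keep the current model unless the gain is consistent. If intermediates remain poor and your question allows it, predict 7–10 versus everything else.

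The larger risk is transfer to the new cohort. Match extraction, primers and processing, test on a held-out run or site, and flag profiles unlike your training data. Differences in pregnancy, menopause or BV prevalence can also shift performance. If possible, collect 50–100 new paired samples from that population.

Finally, carry calibrated probabilities into the downstream analysis, for example by multiple imputation, because hard labels conceal uncertainty and can bias associations.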